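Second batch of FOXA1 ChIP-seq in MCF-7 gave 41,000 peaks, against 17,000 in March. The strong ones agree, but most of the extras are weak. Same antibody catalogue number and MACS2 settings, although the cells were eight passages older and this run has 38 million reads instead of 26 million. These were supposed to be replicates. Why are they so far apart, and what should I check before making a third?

Most likely the second batch has better sensitivity, through greater depth and possibly better enrichment. Weak peaks cross the threshold easily, so counts can differ widely between good replicates.

1. Downsample both to equal unique, nonduplicate reads and recall peaks with comparable inputs. If the counts converge, it was depth.
2. Compare the fraction of reads in shared peaks. A gap suggests IP efficiency, so check antibody lot, fixation and sonication.
3. Look for central forkhead motifs and March signal at the extras. Without either, suspect background, and check the input and blacklist filtering.
4. Compare serum lot, hormone treatment and confluence, which probably matter more than eight passages.

If IDR rescue and self-consistency ratios are below 2, use the reproducible set. Otherwise, make a third with early passage cells and matched conditions.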